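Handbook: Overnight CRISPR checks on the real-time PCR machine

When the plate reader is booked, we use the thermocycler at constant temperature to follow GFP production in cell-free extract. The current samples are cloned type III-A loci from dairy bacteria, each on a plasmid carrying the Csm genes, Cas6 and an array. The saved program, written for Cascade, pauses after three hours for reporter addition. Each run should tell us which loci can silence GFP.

1. **Remove the pause and add all plasmids at time zero.** Expressing the effector first strengthens Cascade repression, but can leave an active Csm complex showing none. Changing instruments does not remove that risk.
2. **Include several targets early in the GFP transcript**, because a working complex may fail at a late site. Avoid target flanks that pair with the crRNA tag, which prevent Cas10 activation.
3. Prepare nontargeting, template-strand and mix-only tubes to measure full expression, RNA specificity and background, respectively.
4. Use 1 nM effector plasmid and 0.5 nM reporter. Read immediately and for 16 hours at 29°C to capture the whole reaction.
5. Calculate endpoint (targeting − blank)/(nontargeting − blank). The template-strand value should stay near one. Compare three independent experiments by Welch's t-test.
6. Log negatives as inconclusive, since timing or guide choice can hide activity. Repeat any paused run without the pause, then try other early targets.

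These defaults rest on limited evidence. Before restoring the pause, compare both schedules with a working guide, each against its own nontargeting control.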